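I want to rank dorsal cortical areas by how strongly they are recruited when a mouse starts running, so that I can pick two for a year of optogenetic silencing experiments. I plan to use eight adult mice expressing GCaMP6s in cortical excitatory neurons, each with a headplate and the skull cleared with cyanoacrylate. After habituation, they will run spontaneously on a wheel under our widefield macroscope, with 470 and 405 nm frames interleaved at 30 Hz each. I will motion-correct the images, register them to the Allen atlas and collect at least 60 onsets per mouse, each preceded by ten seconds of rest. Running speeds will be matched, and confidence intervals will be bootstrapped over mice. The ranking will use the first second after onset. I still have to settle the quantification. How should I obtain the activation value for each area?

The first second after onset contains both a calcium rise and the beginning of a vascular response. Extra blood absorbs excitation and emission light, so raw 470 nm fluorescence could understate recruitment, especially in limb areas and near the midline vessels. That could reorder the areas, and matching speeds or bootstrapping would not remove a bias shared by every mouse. How would I know that my 405 nm frames had removed that bias? Violet and blue light are absorbed differently and reach different depths, so the correction could leave a regional residual. I cannot even assume its sign or timing. Light crosses vessels in and beneath the skull, and any quick loss of blood from that path would brighten the image just as calcium does. In GCaMP mice alone, I could not separate the two.

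I need the same measurement without a calcium sensor, so I will add mice expressing plain GFP in the same neurons, with the same cleared skull, optics and running speeds. Both groups will get identical processing, including the 405 nm correction. For each area, I will average ΔF/F over the first second, against a baseline from five to two seconds before onset. The activation value will be the GCaMP mean minus the GFP mean, bootstrapped over mice and then onsets. Since brightness and background differ between groups, that difference is approximate, and I will choose only among areas that clearly exceed their GFP response.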